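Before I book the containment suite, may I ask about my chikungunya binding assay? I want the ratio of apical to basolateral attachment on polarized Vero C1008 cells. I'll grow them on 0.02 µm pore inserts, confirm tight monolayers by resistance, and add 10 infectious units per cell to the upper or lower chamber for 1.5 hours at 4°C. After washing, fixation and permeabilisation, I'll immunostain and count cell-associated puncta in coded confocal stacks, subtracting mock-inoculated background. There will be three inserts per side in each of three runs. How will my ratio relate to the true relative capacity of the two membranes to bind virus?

Virus added above lands directly on the cells, while virus added below has to get through the insert first, so I'd compare sizes. Your pores are 20 nm wide, and a chikungunya virion is about 70 nm across. Essentially no intact particles will reach the basolateral membrane, however long you incubate, and the tight junctions will block the route around it.

Basolateral counts will therefore sit near mock background even if that membrane binds virus very well. Resistance readings won't warn you, since ions cross those pores easily, and neither coding nor replication removes the bias.

I'd switch to larger pores, at least 0.4 µm and perhaps 1 to 3 µm, checking that the monolayer stays tight and on one side. Measure virus passage across cell-free inserts over 1.5 hours at 4°C too, because even passable filters slow delivery.

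As designed, your ratio will be hugely inflated towards apical binding, or undefined, and will say nothing about the membranes' relative capacity. Change the inserts before you book.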